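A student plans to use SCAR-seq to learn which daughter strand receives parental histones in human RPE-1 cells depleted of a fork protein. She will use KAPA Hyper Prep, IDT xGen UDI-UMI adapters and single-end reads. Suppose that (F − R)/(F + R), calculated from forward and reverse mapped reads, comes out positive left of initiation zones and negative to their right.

Can she conclude that histones favour the lagging strand?

Not yet. In mouse stem cells, this workflow appears to read the nascent strand's complement, making leading bias look like lagging bias.

What would settle it for her human samples?

She should put H4K20me2 from MCM2-2A mouse embryonic stem cells through her workflow, uncorrected. Its known leading bias should score negative on the left and positive on the right.

What if that control is mirrored?

She should first try multiplying all identically produced scores by −1, just once, confirm the control's pattern, and then assign strands.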